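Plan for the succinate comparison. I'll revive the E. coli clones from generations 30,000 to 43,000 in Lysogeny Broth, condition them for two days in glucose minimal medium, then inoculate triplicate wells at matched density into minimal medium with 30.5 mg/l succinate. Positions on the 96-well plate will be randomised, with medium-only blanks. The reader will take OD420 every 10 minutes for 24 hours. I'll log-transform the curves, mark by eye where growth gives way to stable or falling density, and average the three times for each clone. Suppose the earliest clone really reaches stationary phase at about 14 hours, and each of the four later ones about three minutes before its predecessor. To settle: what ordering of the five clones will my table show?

Four steps of three minutes put the earliest and latest clones only 12 minutes apart, in a run of about 840 minutes. Neighbours differ by less than a third of one reading interval. Averaging can resolve differences smaller than that interval, but only with enough precise observations.

Here the endpoint is poorly defined. Succinate at 30.5 mg/l supports roughly 15 mg/l of dry biomass at best, giving a plate-reader OD of only a few hundredths. Small optical drifts can therefore move the apparent shoulder by several readings, and log transformation does not sharpen it. Wells also differ in real timing: with an illustrative two-hour doubling time, a 5% inoculum error shifts the finish by about eight minutes.

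A rough, fairly generous uncertainty of 20–30 minutes per well leaves 12–17 minutes on each triplicate mean, and about 16–25 minutes on a difference between clones. Reliable ranking would require errors of about a minute. Randomisation and blanks reduce bias but cannot supply that precision.

The table will most likely show a scrambled order, possibly with ties, with all five clones near 14 hours. The latest clone is somewhat more likely than not to precede the earliest, but the complete true sequence would appear only a few times in a hundred, and no particular alternative can be predicted. The times should be reported as unresolved. Ranking the clones would need a more sensitive assay, such as marked competitions over several transfers on succinate, which would measure fitness rather than time to stationary phase.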